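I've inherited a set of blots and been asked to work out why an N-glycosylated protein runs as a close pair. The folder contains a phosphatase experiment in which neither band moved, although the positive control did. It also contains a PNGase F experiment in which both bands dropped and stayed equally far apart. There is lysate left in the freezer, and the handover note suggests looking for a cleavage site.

First I need to put phosphatase on material already treated with PNGase F and run it beside PNGase F alone. Nothing in the folder makes that comparison, and a pair can outlast each enzyme yet close up with both. Sugars might obscure a small shift, or sugars or folding might keep the enzyme off the phosphate. The positive control rules out neither.

I'll check that the frozen lysate has no phosphatase inhibitors, add protease inhibitors, denature it, and counter the SDS with NP-40. Then I'll divide it into mock, each enzyme singly, and both, keeping buffers and incubations matched. The phosphatase and its cofactor go in after deglycosylation.

What I'm watching is the spacing. If it closes and the single band holds about the summed signal, phosphorylation is the likely cause, provided inhibited phosphatase leaves two bands. If it survives complete digestion, cleavage deserves a look, though resistant phosphate is still possible.

Evidence on how often single digests mislead is thin, so I'll let these lanes decide. Meanwhile I'm recording phosphorylation as unresolved.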